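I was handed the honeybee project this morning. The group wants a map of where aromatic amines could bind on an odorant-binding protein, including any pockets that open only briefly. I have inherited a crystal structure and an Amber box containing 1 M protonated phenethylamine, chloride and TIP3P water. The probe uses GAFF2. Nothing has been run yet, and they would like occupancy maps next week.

Most people would launch production straight away and trust the cations to avoid each other. I am tempted too, but that much chloride screens their repulsion, and the phenyl rings could stack. Clumps would starve the pockets of free probe and make my maps misleading.

So I need a pilot first, with cluster sizes and a ring-centre g(r). If I see durable stacks and a big peak around 3.5–6 Å, I will anchor a neutral dummy in each ring's centre. Otherwise, I will leave things alone.

The dummies get a mutual 12-6 Lennard-Jones potential with ε = 0.0001 kcal/mol and Rmin = 12 Å, which means 6 Å in my frcmod. I must remove their cross terms with everything else in ParmEd, or I will be repelling the protein and water too.

I am borrowing thinly tested isoindoline values, so I want to see the peak gone and g(r) levelling near one. Then I can map, excluding the mixing period. My report should mention that sites holding two probes may be suppressed.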